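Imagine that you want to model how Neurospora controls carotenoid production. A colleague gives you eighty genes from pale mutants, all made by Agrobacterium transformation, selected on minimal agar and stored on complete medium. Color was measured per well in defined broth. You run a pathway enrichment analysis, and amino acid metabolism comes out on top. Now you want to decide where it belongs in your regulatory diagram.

Before you draw that arrow, ask how much fungus was in each well. A mutant that cannot make leucine gives little color because it gives little mycelium.

You may object that minimal agar would have removed it. But that plate also held bacteria and untransformed hyphae, which might have fed it. We aren't sure of the mechanism, so we test the strains.

And see what screening does. Multiply the frequency of such mutants by their chance of scoring, then divide by the hit rate. If two in a thousand need a nutrient, all of them score, and your hit rate is one percent, they supply a fifth of your hits. That could easily drive your enrichment.

So obtain single-spore cultures without bacteria. Wash the spores, and grow equal numbers separately on complete, minimal and assay media, with a parental control. Supplement the failures with nutrient mixtures, then individual nutrients, measuring biomass and color. Set aside those in which both recover, flag the other poor growers, and rerun your analysis before building the model.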